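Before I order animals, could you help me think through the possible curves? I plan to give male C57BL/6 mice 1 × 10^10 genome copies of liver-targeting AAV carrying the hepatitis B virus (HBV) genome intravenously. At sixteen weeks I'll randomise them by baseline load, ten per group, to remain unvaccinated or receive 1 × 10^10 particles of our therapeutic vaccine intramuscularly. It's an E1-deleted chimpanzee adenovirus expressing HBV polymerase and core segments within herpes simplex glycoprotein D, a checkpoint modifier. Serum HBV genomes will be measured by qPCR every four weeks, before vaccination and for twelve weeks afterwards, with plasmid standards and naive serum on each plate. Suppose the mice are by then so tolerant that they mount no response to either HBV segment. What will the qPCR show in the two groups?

The signal begins with HBV templates delivered to hepatocyte nuclei, where they persist as episomes. These produce pregenomic RNA, which is packaged, reverse-transcribed and secreted in virions. Mouse hepatocytes cannot be reinfected, and circulating virions turn over quickly, so serum DNA reports current production. Adult liver divides slowly, and without HBV-specific immunity little removes the templates.

Vaccination could interrupt production without recognising HBV, because adenovirus induces interferons that suppress replication. To affect these measurements, however, suppression would have to last four weeks. An intramuscular, replication-defective vector causes mostly local inflammation lasting days, and production recovers from the surviving templates. T cells against adenovirus or glycoprotein D have no target in most hepatocytes. Glycoprotein D acts mainly where it is expressed during priming, and any rescue of responses to the encoded segments is excluded by the premise.

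At extraction and amplification, other DNA could be counted as HBV. The AAV inoculum carries the target, but should have left the circulation long before week sixteen. The vaccine might also carry the amplicon, but it stays largely in muscle and draining nodes, and any traces in serum four weeks later should be negligible beside ongoing virion production.

The qPCR should therefore show two overlapping, roughly flat curves near their pre-vaccination levels, well above naive serum, throughout the twelve weeks. Individual mice may fluctuate severalfold, and any slow decline should be shared by both groups. A brief innate dip would probably be over before the first post-vaccination bleed.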